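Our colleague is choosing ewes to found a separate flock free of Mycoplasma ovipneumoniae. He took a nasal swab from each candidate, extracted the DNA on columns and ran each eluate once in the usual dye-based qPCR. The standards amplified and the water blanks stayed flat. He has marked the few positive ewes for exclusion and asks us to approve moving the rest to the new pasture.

The move should wait, since one overlooked carrier could infect the new flock. His standards show that the assay works on clean template, but they say nothing about these eluates. Column-purified nasal DNA can suppress amplification completely, and a tenfold dilution may expose several times as many positive ewes.

He should repeat all the extracts, especially the negatives, with neat and 1:10 wells side by side, and exclude any ewe with specific amplification and the correct melt peak in either. Subtracting neat Cq from diluted Cq should leave about 3.3. A much lower figure, or a signal found only after dilution, points to inhibition. The size of this effect is not well established across assays, and his own counts of dilution-only and neat-only positives will show whether it applies.

Passing that retest is still insufficient, as diluted nasal samples can overlook most carriers. The remaining candidates need nasopharyngeal swabs, which supply more target with less background DNA and inhibition, again tested at both strengths. He should cross-check some negatives by nested rpoB PCR and sequence any products.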